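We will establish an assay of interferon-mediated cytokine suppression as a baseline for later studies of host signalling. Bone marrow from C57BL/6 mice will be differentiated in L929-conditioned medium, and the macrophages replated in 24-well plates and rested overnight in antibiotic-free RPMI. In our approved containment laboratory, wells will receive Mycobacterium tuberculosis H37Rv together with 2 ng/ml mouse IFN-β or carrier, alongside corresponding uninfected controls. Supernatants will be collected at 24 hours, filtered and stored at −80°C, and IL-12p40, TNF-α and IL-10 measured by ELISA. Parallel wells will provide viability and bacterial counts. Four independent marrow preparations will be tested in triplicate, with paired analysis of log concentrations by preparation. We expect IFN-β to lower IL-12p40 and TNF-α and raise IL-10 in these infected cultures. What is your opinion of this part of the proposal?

I start with what these macrophages have been through before infection. They spend about a week in L929-conditioned medium, which supplies M-CSF but may also carry some type I interferon. Could they already be too stimulated to respond? Replating and an overnight rest remove that medium and allow acute signalling to subside, while differentiated macrophages generally tolerate this interval well. Any lingering priming is shared by both arms. The antibiotic-free rest also reduces drug carryover that might weaken the bacteria.

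Next, the cells meet bacteria and IFN-β together. Interferon signalling begins within minutes, whereas bacterial uptake and cytokine secretion build over hours, so I see no need for pretreatment. Infection will induce the cells' own IFN-β, which could narrow the contrast, but that arrives later and is usually modest with H37Rv. An immediate 2 ng/ml dose should therefore give treated cells a distinctly different early experience. If the resulting IL-10 causes some of the suppression, that still counts as an effect of interferon.

Over the following day, I wonder whether treated cells might die or carry different bacterial loads, either of which could imitate cytokine regulation. The parallel viability and bacterial counts address both, and rising IL-10 alongside falling IL-12p40 would be hard to explain through cell loss alone. TNF-α secretion may peak before collection, but the supernatant accumulates output, so a sustained reduction should remain visible at 24 hours.

Finally, the cytokines themselves pass through a filter and a freeze. Some protein may be lost, but identical handling should affect both arms similarly, and proportional losses cancel in paired comparisons of log concentrations.

I would go ahead as planned. I am fairly confident that the assay will capture the intended response, and the risk of a misleading result from handling or timing looks low. I am somewhat surer of the IL-12p40 decrease and IL-10 increase than of a large TNF-α effect, but that uncertainty does not call for a change.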